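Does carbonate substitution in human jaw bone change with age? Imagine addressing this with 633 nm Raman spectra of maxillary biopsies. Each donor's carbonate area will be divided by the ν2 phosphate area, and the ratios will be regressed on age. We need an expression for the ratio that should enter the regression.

Overlapping signals add. The full band contains the main area P plus an organic shoulder S near 393 cm⁻¹. For carbonate area C, full integration gives C/(P + S) = (C/P)/(1 + S/P). The ratio is therefore depressed, and any age dependence of S/P distorts the trend.

To estimate P, which may retain organic signal lying beneath the band, keep baseline anchors outside 380–410 cm⁻¹, since anchoring there can subtract phosphate. Fit 375–500 cm⁻¹ with four phosphate Gaussians and one for S near 392 cm⁻¹. Sum those four as P, and regress C/P on age.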